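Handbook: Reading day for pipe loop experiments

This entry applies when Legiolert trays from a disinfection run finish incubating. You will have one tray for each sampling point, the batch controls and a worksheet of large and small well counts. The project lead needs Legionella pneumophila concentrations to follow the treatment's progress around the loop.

Wells change when bacteria grow in them, sometimes bacteria of the wrong species. One such colonist can keep saturating a single port's trays while other points give true positives.

1. Keep every tray, because no location validates another.
2. Under BSL-2 containment, test random positives of both sizes from each by species-specific PCR, because appearance cannot identify growth.
3. If all confirm, report the concentration and number tested. Otherwise, test the remainder and recalculate from confirmed wells, or mark the tray unquantifiable.
4. Evaluate treatment only afterward, since interference mimics survival.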